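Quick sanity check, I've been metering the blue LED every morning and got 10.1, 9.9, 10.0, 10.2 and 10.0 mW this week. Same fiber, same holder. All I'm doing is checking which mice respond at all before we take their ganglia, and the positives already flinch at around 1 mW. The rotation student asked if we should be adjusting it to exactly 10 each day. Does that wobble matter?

No, that wobble doesn't matter, and you don't need to adjust it. Your readings are all within 2 percent of 10 mW, which is ordinary variation for an LED, a fiber connection and a power meter. You're also working at about ten times the power that makes the positives flinch, so a change of 0.2 mW won't turn a responder into a nonresponder. Small differences in the distance between fiber and skin will change the delivered light more than that.

Leave the setting alone and keep logging the morning reading, since it will catch a real fault. If it shifts by more than about 10 percent or slides steadily over several days, clean the fiber tip, reseat the connector and check for damage before turning up the current.

You can tell the student that tighter calibration becomes useful when measuring thresholds or comparing response curves. For a yes-or-no screen with this much margin, carry on as you are.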